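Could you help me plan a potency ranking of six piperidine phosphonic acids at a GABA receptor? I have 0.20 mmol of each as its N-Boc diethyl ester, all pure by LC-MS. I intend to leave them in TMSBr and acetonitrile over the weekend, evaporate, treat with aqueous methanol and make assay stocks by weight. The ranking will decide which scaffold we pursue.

Your unmasked piperidines would spend the weekend with released ethyl bromide. Even without base or heat, N-ethyl contaminants could form and distort the ranking. Give each reaction 3-mercaptopropyl silica carrying 0.7 mmol of thiol to capture it, plus 0.7 mmol of triethylamine. Add 1.6 mmol of TMSBr at 0 °C under nitrogen, then let it reach room temperature. After complete deprotection, filter, hydrolyze and desalt. This recipe rests on limited evidence, so pilot it at reduced scale. Before assaying, exclude material 28 mass units heavy with N-ethyl methylene signals near 3.2 ppm.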